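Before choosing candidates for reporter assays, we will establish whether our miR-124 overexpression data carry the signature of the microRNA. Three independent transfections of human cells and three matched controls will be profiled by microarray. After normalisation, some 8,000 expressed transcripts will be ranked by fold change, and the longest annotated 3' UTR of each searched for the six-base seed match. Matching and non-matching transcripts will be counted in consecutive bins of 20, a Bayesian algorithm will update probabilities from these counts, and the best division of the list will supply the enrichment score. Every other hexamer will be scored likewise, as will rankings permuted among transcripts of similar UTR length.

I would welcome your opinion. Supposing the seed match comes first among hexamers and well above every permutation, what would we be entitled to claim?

The main alternative explanation is that long UTRs contain more of every hexamer and might shift in expression for unrelated reasons. Permuting among transcripts of similar length preserves that bias, so a score well above every permutation cannot reasonably be attributed to it. Scoring the permutations in the same way also accounts for choosing the best division.

Base composition or a general transfection response could favour certain motifs too. However, either would have to lift the one hexamer predicted in advance above all 4,095 others, including those of identical composition. With matched controls, that is implausible. Using the longest annotated UTR will count some sites absent from the expressed isoform, but this should mainly dilute a real signal.

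Provided the enrichment lies at the downregulated end, as expected, the data can be said to carry the miR-124 signature: overexpression preferentially lowers transcripts bearing its seed match, which is strong evidence of direct, seed-mediated repression across the group. This does not establish any individual transcript as a direct target, or show regulation at endogenous miR-124 levels. Seed-bearing transcripts on the downregulated side of the best division are well-justified candidates for reporter assays comparing intact and mutated sites.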